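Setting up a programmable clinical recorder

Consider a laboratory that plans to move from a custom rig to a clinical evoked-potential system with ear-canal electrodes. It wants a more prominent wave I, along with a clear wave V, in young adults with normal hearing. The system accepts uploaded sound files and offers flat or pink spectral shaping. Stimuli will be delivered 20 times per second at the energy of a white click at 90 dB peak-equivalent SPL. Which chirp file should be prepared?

Prepare a chirp with a flat, or white, spectrum. Let it cover 0.25–8 kHz and compensate a travelling-wave delay of 4.54 × f^(−0.436) ms, where f is in kHz. Upload a click with the same spectrum as well, and calibrate the two to equal energy at the earphone.

Pink shaping looks attractive because it concentrates energy where cochlear responses are most dispersed. Yet the band below 0.5 kHz gains about 40% over its matched click under either setting. The difference lies in the higher bands, which hold roughly steady with white and decline with pink, by as much as a third at the base. A white chirp consequently gives a substantial increase in wave V and a smaller one in the wave I trough. Pink gives far less for wave V and next to nothing for wave I. Moving the electrode closer cannot restore activity that the stimulus fails to evoke.

Record both files in each listener, since realigned click data cannot expose a reduction, and save the flat chirp as the system's default.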